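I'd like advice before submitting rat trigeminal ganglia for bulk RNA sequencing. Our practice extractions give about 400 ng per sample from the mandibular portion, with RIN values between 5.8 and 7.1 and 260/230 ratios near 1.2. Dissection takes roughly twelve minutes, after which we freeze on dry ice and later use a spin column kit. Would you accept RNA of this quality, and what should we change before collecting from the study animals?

I'd accept it for ribosomal RNA depletion libraries if the samples were irreplaceable, but I'd improve the method before using study animals. The 400 ng is enough for most kits. RINs of 5.8 to 7.1 are marginal for poly(A) selection, and that spread can add noise. Aim for consistently above 7, preferably 8. The 260/230 probably reflects guanidine carryover, which looks worse in dilute samples, and is the lesser problem.

I'd make these changes, in order:

1. Prevent thawing before lysis. Put frozen tissue straight into lysis reagent and homogenise immediately with beads or a rotor-stator. Ganglia are fibrous, and RNA keeps degrading inside intact fragments.

2. Shorten the warm time. Aim for about five minutes from death to freezing, one rat at a time, keeping the skull base on ice and trimming in a chilled dish. Freeze in prechilled tubes and store at minus 80°C. If isolating the mandibular portion is the slow step, trim in cold RNAlater, then soak overnight at 4°C before freezing.

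3. Use TRIzol or QIAzol with chloroform before a micro-scale column, because this handles myelin-rich tissue better. Include on-column DNase.

4. Add an extra ethanol-based wash and a dry spin, then elute in about 15 microlitres. Measure concentration by Qubit, since absorbance is unreliable at low concentrations.

Try this on three or four practice rats, homogenising one ganglion immediately and freezing the other, and alternating which comes out first. If only the fresh one is good, the loss is in freezing or thawing. If both are poor, look at dissection time and extraction, running a piece of rapidly collected brain alongside to check the reagents.

Send the facility those traces, including DV200, before collection. If RIN stays around 6 to 7 with DV200 above roughly 70%, go ahead with ribosomal depletion for every sample. Balance groups across dissection days and extraction batches, and keep your anatomical cuts consistent, since they determine which cells you sequence.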